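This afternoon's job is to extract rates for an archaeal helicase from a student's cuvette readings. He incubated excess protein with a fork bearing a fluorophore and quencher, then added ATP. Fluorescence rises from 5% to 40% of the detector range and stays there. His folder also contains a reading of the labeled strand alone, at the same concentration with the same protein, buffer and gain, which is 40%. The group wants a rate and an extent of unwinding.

That 40% briefly makes me think about the order of addition. When a DNA-first reaction stalls with much of the duplex left, it is worth preincubating the enzyme with ATP for comparison. Here, though, the free strand also reads 40%, so the reaction is essentially complete and I have no missing amplitude to explain.

I will convert the readings as usual with F = (signal − 5)/(40 − 5) and fit an exponential, adding another only if the residuals require it. I will report full unwinding and an apparent rate under his stated conditions.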